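# Score glutathione transferase esterase activity with and without glutathione

When screening glutathione transferases for esterase activity or for a ligand-binding probe, glutathione-free wells may hold real activity. Fungal-specific class A enzymes from *Phanerochaete chrysosporium* and *Coprinus cinereus* slowly cleave 4-methylumbelliferyl acetate (MUA) without glutathione (GSH). Adding 5 mM GSH accelerates some isoforms but leaves others undetectable. Scoring only with GSH, and treating GSH-free wells as negative controls, therefore misses active enzymes.

The loss probably arises because MUA binds at a site overlapping the GSH site, although a weak signal hidden by higher background would look similar.

## What to do

1. Assay each enzyme both without GSH and with 5 mM GSH, in 200 µL of 30 mM Tris-HCl, pH 8.0. Start with 2 µM enzyme and 200 µM MUA. Expect only a few turnovers per hour, up to about twenty, without GSH.
2. Give each condition its own enzyme-free blank, because GSH itself cleaves MUA.
3. Read every minute for one hour, with excitation at 355 nm and emission at 460 nm. Use initial rates, and dilute strongly accelerated isoforms, which can exhaust the MUA within minutes.
4. Score the conditions independently. A rate clearly above the matching blank in either counts as activity, which recovers the isoforms missed with GSH.

## How to check

Run enzyme, a mock purification and buffer alone with 200 µM MUA at 0, 0.1, 0.5, 1 and 5 mM GSH. A GSH-free rate above both controls supports real activity, while a matching mock rate points to host esterase. A net rate that falls as GSH rises, while still distinguishable from its blank, shows real suppression but not its cause. A steady net rate swamped by a rising blank means masking.

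## How far it reaches

In some *C. cinereus* isoforms, certain small aromatic compounds lower the GSH-free rate, so it may report ligand binding. Check for fluorescence quenching and confirm a few ligands by an independent binding method. Then try screening without GSH, using 2 µM enzyme, 0–500 µM MUA and 0–10 mM ligand. Don't assume that this reporter suits every isoform, or that GSH-free cleavage carries over to other fungi or enzyme classes.

## When the usual approach is right

Assays with GSH work well for strongly accelerated isoforms. They also detect the isoforms that cleave 5-chloromethylfluorescein diacetate, some of which need GSH, but that ester misses some MUA-cleaving isoforms. When an assay measures a glutathione adduct, GSH-free wells remain valid negatives because the adduct cannot form.

With MUA, call an enzyme inactive only when it fails to exceed its blank both with and without GSH.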